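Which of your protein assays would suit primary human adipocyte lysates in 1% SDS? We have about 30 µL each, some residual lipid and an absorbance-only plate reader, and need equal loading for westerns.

A BCA assay is the best fit, because it tolerates 1% SDS and reads by absorbance at 562 nm. Standard Bradford won't tolerate that much detergent.

- Spin at 15,000 g for 10 minutes at room temperature, so the SDS stays dissolved, and collect beneath the fat, which can inflate readings.
- Dilute 5 µL of lysate with 20 µL water, and prepare BSA standards from 0.125 to 2 mg/mL, plus a blank, in matching buffer.
- Add 200 µL working reagent to 10 µL duplicates and incubate for 30 minutes at 37°C.

For lysates below about 0.6 mg/mL, use micro BCA. If they contain DTT or mercaptoethanol, choose a reducing agent compatible BCA. Confirm loading with a total protein stain, since leftover isolation BSA also counts as protein.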